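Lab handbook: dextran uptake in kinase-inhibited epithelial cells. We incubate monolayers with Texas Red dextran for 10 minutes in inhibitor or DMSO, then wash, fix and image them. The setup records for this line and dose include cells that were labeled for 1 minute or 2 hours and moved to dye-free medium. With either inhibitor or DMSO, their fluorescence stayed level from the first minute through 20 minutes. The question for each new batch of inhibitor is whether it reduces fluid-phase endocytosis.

1. Keep the 10-minute incubation. A pulse this long misleads when cells expel dextran within minutes, particularly if a drug slows that exit and so hides reduced entry. Here, both freshly internalized and older dextran stay in the cells for longer than the assay lasts, with or without inhibitor. Accumulated signal therefore measures entry, and a shorter pulse would only cost brightness.

2. Give every dish the same dextran concentration, temperature and total inhibitor exposure, because each can change uptake.

3. Stagger the dishes, and stop each on time with ice-cold washes. This keeps labeling equal and removes external dye.

4. Image all samples with identical settings below saturation, and subtract the background of unlabeled cells so that autofluorescence does not dilute a difference.

5. Divide mean treated fluorescence per cell by the DMSO mean within each independent experiment, since cells sharing a dish are not independent replicates.

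6. Report that ratio, with its confidence interval, as relative fluid entry. A ratio tightly centered on one means that this batch has little effect at this dose.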